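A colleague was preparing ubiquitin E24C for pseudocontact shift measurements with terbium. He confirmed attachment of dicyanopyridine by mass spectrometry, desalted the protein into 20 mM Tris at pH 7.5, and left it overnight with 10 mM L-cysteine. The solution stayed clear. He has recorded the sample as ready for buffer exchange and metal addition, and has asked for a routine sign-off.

Both nitriles are probably still unreacted. This condensation needs salt and is far slower than related cyanopyridine ligations imply. Another night is unlikely to help, and adding salt at 10 mM cysteine would typically convert only one nitrile. He should repeat the step with **0.5 M cysteine and 300 mM NaCl together**, using 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5 for 30 minutes at 25 °C. Approve desalting and terbium addition only when the mass is 335 Da above untagged E24C.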